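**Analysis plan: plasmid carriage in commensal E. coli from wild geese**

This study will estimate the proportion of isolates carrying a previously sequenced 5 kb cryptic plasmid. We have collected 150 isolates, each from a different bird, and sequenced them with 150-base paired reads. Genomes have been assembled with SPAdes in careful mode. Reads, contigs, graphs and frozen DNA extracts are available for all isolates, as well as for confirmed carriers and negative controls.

**Initial screen.** We will search the assemblies and treat every negative as provisional. SPAdes can lose a complete plasmid from contigs and graph alike while the reads still support it. The rate for this plasmid is unknown, so all negatives will be checked regardless of depth.

**Deciding test.** Trimmed reads will be mapped jointly to the plasmid and the isolate's assembly. We will calculate:

- Breadth = covered plasmid bases / plasmid length.
- Relative depth = median plasmid depth / median chromosomal depth.

The controls will determine thresholds. Nearly complete breadth at a depth typical of carriers will count as carriage, while coverage restricted to mobile elements will not.

**Follow-up.** Provisional negatives will also be reassembled with plasmidSPAdes and searched again. An empty result will not override mapping, because that program overlooks plasmids whose depth resembles the chromosome's. Low-depth or otherwise equivocal cases will undergo PCR on the frozen extracts.

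**Reporting.** Final prevalence will appear beside the assembly-only minimum. Adequately sequenced isolates lacking plasmid-specific coverage will be listed as "not detected in the reads", acknowledging possible loss during culture, extraction or library preparation.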